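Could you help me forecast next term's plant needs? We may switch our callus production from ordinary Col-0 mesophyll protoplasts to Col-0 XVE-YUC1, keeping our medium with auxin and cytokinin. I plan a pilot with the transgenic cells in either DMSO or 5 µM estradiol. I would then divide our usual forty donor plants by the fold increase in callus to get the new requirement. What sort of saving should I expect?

Your calculation is likely to predict no saving, or even a need for more plants, when switching could actually help. The line makes callus more readily than Col-0 with no estradiol at all, and it loses that advantage at 5 µM. You would be dividing a condition without the benefit by one that already has it. The forecast needs a ratio to the wild type you are replacing.

1. Isolate protoplasts from both genotypes in parallel, recording viable cells per plant.
2. Plate them at equal density, untreated, with vehicle, and with 0.1, 1 or 5 µM estradiol. Use 0.1% DMSO for every addition.
3. At two weeks, calculate calli per plant as calli per viable cell plated multiplied by viable cells per plant.
4. Compare the genotypes under each treatment. Expect the line's callus frequency to be higher without inducer and at 0.1 µM.
5. Calculate plants needed as 40 × (calli per untreated Col-0 plant) ÷ (calli per transgenic plant under your chosen treatment).

Repeat the pilot with fresh isolations, and book growth space from that estimate.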